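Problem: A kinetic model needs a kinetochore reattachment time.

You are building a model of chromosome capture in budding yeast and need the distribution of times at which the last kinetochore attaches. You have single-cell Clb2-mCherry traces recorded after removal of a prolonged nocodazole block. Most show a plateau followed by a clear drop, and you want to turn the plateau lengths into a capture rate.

A rate fitted to those plateaus would credit cells with attachments they had not finished, making capture look too fast. The drop marks APC/C activation, and even in drug-free medium, half or more of exiting cells may reach it by slippage.

Record Mad2-GFP in the same cells as Clb2. Where the focus clears before the drop, use its disappearance as a proxy for final attachment. Where it persists, keep the cell as "not yet attached at onset", since discarding it also biases the fit. Your existing traces support only a distribution of APC/C activation times.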